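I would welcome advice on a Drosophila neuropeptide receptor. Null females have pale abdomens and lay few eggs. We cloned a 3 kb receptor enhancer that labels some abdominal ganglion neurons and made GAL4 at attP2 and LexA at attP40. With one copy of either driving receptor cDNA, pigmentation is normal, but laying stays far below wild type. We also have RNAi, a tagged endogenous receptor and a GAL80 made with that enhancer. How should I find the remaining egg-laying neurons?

Test whether each driver reduces egg laying on its own before you search for more neurons. An enhancer fragment from the gene under study can disrupt one phenotype and conceal its rescue while another recovers completely. Your two lines share that fragment, so their agreement could be the same artifact twice.

1. Count eggs from receptor-normal females with one copy of either driver and no effector. Compare them with background-matched females lacking the driver. Score pigmentation separately, as it cannot vouch for behavior.

2. If both lines lay poorly, suspect the 3 kb fragment. Test another enhancer in the same vector and landing site to help rule out the backbone.

3. Plot your rescued mutants alongside driver-only females and wild type. Should the driver alone lower laying, your weak rescue cannot show where the receptor acts, and knockdown with it would exaggerate the requirement.

4. Choose a driver from an unrelated locus, ideally a sparse one, that includes those ganglion neurons. Confirm the overlap with your tagged receptor, and make sure it leaves both traits normal by itself.

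5. Use it with the same cDNA and RNAi, keeping the cloned fragment out of every genotype. Full rescue together with reduced laying after knockdown supports action in its cells. Identify all the receptor-positive cells in its pattern before attributing the effect to the shared neurons.

6. Review any intersection or subtraction crosses. Your GAL80 carries the fragment too, so if interference is confirmed, keep it for anatomy and pigmentation.

There is little evidence on how often this happens. The fragment might soak up transcription factors, but that is untested, and you should not assume extra receptor will overcome it. If both drivers lay normally alone, go on to cell coverage, along with timing, dose, isoform and background.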